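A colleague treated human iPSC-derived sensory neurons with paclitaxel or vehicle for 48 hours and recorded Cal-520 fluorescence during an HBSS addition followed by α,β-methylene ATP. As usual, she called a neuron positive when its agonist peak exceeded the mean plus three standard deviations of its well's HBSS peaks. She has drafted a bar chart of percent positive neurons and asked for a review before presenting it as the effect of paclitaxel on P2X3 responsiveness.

The chart cannot be interpreted until she looks at the HBSS traces. Her calculation assumes that they contain only noise in both groups. If paclitaxel makes some neurons respond to the force of pipetting, those transients inflate the standard deviation, and treated neurons must clear a much higher bar. A true increase could appear as no change or a decrease.

Using each well's own control is worth keeping. The essential correction is to stop its threshold at a fixed noise boundary. I suggest this reanalysis:

1. Verify matching acquisition settings, matching pipetting and recovery after HBSS. Express each response as ΔF, the smoothed peak minus the baseline just ahead of it.
2. Combine vehicle-well HBSS values across experiments. Set one boundary, C, above the noise cluster and below definite agonist responses, without reference to the treatment difference.
3. Recalculate each well's threshold from all its neurons as `min(mean HBSS ΔF + 3 SD, C)`.
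4. Redraw the chart using the neurons whose agonist ΔF exceeds that threshold.
5. Add a panel showing the percentage with HBSS ΔF above C. Scoring these against the original thresholds would mask the very mechanical sensitivity that raised them.

She should also plot the HBSS amplitudes and her original thresholds by group. A tail of large responses, with many paclitaxel wells above C, would suggest that the first chart undercounted. If HBSS produced only noise, the revision will change little.

The new count may include neurons that reacted to delivery of the agonist instead of the agonist itself. A comparison restricted to HBSS-negative neurons helps, though they may not represent the whole culture. Attributing the effect to P2X3 needs an antagonist control.

This formula has a narrow evidence base and is not known to be optimal, so she should show that nearby values of C agree. Capping can overcount in technically noisy wells, and she should not rely on it if noise runs well into the response range.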